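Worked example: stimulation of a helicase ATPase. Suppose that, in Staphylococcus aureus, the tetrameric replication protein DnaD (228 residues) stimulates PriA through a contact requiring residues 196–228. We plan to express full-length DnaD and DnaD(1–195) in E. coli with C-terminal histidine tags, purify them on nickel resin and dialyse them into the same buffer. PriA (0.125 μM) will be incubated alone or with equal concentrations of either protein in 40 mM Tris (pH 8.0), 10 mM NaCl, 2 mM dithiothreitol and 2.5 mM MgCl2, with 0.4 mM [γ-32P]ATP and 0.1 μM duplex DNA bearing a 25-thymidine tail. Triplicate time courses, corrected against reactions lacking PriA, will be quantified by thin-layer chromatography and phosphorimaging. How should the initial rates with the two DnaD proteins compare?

Nickel purification with a terminal tag works best for soluble proteins whose tagged end is not needed for function. Here the tag adjoins the region that contacts PriA, so interference deserves consideration. To erase the difference, however, it would have to block the contact almost completely. A short, flexible extension leaves all 33 residues present, and nothing given suggests that binding needs the free terminal carboxylate. Some weakening is possible, but abolition is unlikely.

A deletion comparison also relies on the shortened protein remaining folded. DnaD oligomerises mainly through its N-terminal domain, so removing the end of the C-terminal region should leave a soluble tetramer. The deletion may weaken DNA binding as well, which would limit attribution of the effect to the protein contact alone. To reverse the comparison, full-length DnaD would have to exclude PriA from the DNA strongly enough to outweigh its stimulation. That could occur at a large excess, particularly in low salt, but is unlikely at concentrations comparable to PriA.

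The radiometric assay requires an ATPase whose phosphate release can be measured before substrate runs down. PriA is DNA-stimulated, the thymidine tail provides a loading site, and magnesium comfortably exceeds ATP. There are 3,200 ATP molecules per PriA, so at an illustrative one turnover per second, 10% is consumed in about five minutes. Early sampling is therefore practical. Any E. coli ATPase carried through the nickel step is accounted for by the matching reactions lacking PriA.

Full-length DnaD should give the higher initial rate, while DnaD(1–195) should give a rate close to that of PriA alone. The size of the stimulation cannot be calculated from these details, since it depends on affinity and occupancy, but the planned comparison should reveal it.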